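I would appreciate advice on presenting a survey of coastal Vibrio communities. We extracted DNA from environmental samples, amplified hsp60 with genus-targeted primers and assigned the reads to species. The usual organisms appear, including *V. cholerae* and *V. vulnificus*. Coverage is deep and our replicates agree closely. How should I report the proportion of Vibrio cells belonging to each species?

Expect the two species you named to look commoner than they are. At a fifth to a quarter of reads, either may be overstated about twofold, with less inflation when efficient amplifiers dominate. Each has an hsp60 copy on both chromosomes, which may contribute alongside primer affinity. Some other vibrios can be understated severalfold. Replicates share these errors, and depth cannot remove them.

First, classify against references containing both copies and add the copies together. A 90% identity cutoff is a reasonable starting filter for off-target reads.

The essential step is to put counted-cell mixtures of your main species through the entire workflow, including extraction. An even mixture gives each efficiency, e = read share / cell share. Convert survey read shares r with p_i = (r_i/e_i) / Σ(r_j/e_j). Use uneven mixtures to judge the remaining error, and report intervals across plausible efficiencies for uncalibrated species.

If you cannot calibrate, label the figures as read shares and flag those two as probable overestimates. The pattern is unverified in field samples and could differ under your protocol.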